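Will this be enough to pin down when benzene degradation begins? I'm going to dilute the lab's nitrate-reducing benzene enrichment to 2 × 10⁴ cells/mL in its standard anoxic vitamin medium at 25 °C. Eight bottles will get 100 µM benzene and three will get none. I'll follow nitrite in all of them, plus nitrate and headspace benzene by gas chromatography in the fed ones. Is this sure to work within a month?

The design will tell you whether degradation has begun, but the month is not guaranteed. Identically inoculated bottles can be finished in under four weeks or still be waiting after a month.

In this culture and medium, the cells grow and nitrite climbs to around 0.5 mM while the benzene sits untouched. Anyone dividing that nitrite by 10 to 15 would wrongly report a third to a half of the benzene gone. Your unfed bottles address this: if their nitrite rises much as it does in the fed ones, treat it as background. Your chromatography settles the matter, because it measures benzene itself.

For each fed bottle, plot nitrite against nitrate consumed. After a short stretch with no nitrite accumulation, expect a one-for-one rise and then a shallower one. Confirm that benzene starts falling at that later bend. Don't subtract the background and convert what remains, as that understates consumption severalfold.

Keep your design, allow sampling to run well past a month, and date each bottle's onset from its measured benzene loss.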